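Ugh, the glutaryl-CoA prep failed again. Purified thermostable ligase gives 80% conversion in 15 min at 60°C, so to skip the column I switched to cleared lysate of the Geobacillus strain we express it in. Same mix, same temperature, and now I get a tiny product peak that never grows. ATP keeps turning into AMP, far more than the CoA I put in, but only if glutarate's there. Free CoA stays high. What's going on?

Your ligase is almost certainly working, and something in the lysate is hydrolyzing glutaryl-CoA as fast as it forms. That regenerates glutarate and CoA, which go around again at the cost of another ATP. It explains the small, steady product peak, the high free CoA and the glutarate-dependent AMP in excess of your CoA. The likeliest culprit is a host thioesterase, and since Geobacillus is a thermophile, its enzymes are perfectly happy at 60°C.

To confirm it, take some glutaryl-CoA made with purified ligase, remove the enzyme with a spin filter, and incubate about 0.2 mM at 60°C with lysate, boiled lysate or buffer. Use lysate from the host without your ligase if you have it, so leftover ATP can't drive resynthesis. Quench with acid at 0, 2, 5 and 15 minutes. Rapid product loss with free CoA appearing only in unboiled lysate settles it. The buffer tube matters because glutaryl-CoA also hydrolyzes by itself when hot, though your 80% yield shows that isn't the main problem. Also run the synthesis with desalted lysate and no CoA. AMP formation should largely stop, and if it doesn't, the less likely explanation is that the glutaryl adenylate is being hydrolyzed before it reaches CoA.

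Either way, I'd go back to the column for the next prep. Purify one large batch and freeze aliquots at -80°C in 10% glycerol. If the ligase is His-tagged, batch binding and a thorough wash may be enough, and you can try running the reaction directly on the beads. More ATP or time will only feed the cycle, and more lysate adds both enzymes together.

To lose the column for good, express the ligase in E. coli, heat the lysate at 60 to 65°C for 20 minutes and spin out the denatured host proteins. Once conversion peaks, chill the reaction and acidify it to about pH 3 to 4 before freezing, so you keep what you've made.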